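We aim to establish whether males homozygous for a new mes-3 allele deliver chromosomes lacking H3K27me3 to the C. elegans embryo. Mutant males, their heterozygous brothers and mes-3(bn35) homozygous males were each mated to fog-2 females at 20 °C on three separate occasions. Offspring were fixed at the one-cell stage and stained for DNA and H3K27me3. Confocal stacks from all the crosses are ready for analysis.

The choice of mothers becomes a concern when the outcome is offspring sterility. That consequence of unmarked sperm reportedly requires mes-3/+; fem-2(ts) mothers, so fertile adults from fog-2 females would be hard to interpret. Here the outcome is staining in one-cell embryos, which shows what the sperm delivered. It does not depend on a later germline failure. The fog-2 females only need to guarantee cross-progeny, and the ordinary comparison is appropriate.

1. Code the image files so that the scorer does not know the paternal genotype.
2. Retain embryos in which the two parental chromosome sets are condensed and still distinguishable. Exclude saturated or incomplete stacks, and confirm that acquisition settings match within each session.
3. Identify the sperm-derived set by position, using the DNA channel and the polar bodies for orientation. Exclude ambiguous embryos without consulting their paternal H3K27me3 signal.
4. Use the oocyte-derived set as an internal staining control. Exclude embryos in which it is unstained, and record all exclusions by cross.
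5. Outline both sets in the DNA channel. Measure mean H3K27me3 intensity in each and subtract the nearby cytoplasmic background.
6. Divide the corrected paternal intensity by the corrected maternal intensity for each embryo.
7. Average these ratios for each paternal genotype on each occasion. Treat the occasions as the independent replicates.
8. Estimate the difference between the new homozygotes and their heterozygous brothers, paired by occasion, with a 95% confidence interval. Plot the bn35 values alongside as the reference for unmarked sperm.

A ratio near the bn35 reference and well below the heterozygous control will support loss of detectable paternal H3K27me3. An intermediate ratio will suggest partial loss. The report will give the strains and temperature and will confine its conclusion to chromosome marking. No additional maternal strain is needed.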